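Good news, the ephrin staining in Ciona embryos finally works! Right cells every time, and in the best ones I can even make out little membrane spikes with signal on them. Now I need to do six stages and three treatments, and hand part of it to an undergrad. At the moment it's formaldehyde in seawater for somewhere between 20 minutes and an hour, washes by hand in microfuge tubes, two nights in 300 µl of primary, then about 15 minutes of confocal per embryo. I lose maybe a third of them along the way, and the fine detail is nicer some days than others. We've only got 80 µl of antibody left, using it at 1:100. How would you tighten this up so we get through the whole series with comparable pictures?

Standardise fixation first, since it probably explains the variable spikes, and shrink the primary volume. Your antibody makes 8 ml, only 26 tubes now, but 18 conditions in triplicate at 100 µl need just 54 µl of stock.

1. Compare 20, 40 and 60 minutes in fresh methanol-free formaldehyde at your usual concentration and one temperature. Also try 20 minutes with cytoskeleton-stabilising PEM (typically 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8) replacing seawater. In sea urchins, seawater fixative loses thin ephrin-bearing projections even though the right cells stain. Ciona may differ, so score spikes with phalloidin first. Have the undergrad confirm the winner in 100 µl of primary, then lock the protocol.
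2. Cut losses with BSA-coated plastics and mesh baskets for washes. Keep both nights in primary, in small sealed tubes.
3. Split each fertilisation across treatments and stain them together, including a no-primary control.
4. Keep confocal settings constant, chosen on the brightest condition. Five embryos per sample would take nearly 70 hours, so crop to the relevant cells and reserve detailed stacks for two randomly chosen embryos each.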